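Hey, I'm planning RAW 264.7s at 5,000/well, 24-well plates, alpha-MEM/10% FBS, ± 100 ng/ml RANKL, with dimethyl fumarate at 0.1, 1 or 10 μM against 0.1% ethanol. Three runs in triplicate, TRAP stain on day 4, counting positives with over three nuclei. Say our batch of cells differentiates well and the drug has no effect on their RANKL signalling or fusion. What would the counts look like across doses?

The counts should be flat across doses. With RANKL, you should see plenty of TRAP-positive cells with more than three nuclei, and about the same number in the ethanol control and at 0.1, 1 and 10 μM dimethyl fumarate. Without RANKL, expect none or very few at any dose.

RANKL at 100 ng/ml is a strong stimulus for RAW 264.7 cells, which need no added M-CSF, and four days is enough for a responsive batch to fuse. If the drug leaves signalling and fusion alone, the remaining way for it to lower counts would be to kill precursors. That generally takes several tens of micromolar or more, though, and your top dose of 10 μM in 10% serum is normally well tolerated by these cells, so I wouldn't expect a drop from toxicity. Ethanol at 0.1% is also well tolerated.

Absolute counts will probably vary between runs, but relative to each run's RANKL plus vehicle wells, all three doses should scatter around 100% with no consistent trend.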